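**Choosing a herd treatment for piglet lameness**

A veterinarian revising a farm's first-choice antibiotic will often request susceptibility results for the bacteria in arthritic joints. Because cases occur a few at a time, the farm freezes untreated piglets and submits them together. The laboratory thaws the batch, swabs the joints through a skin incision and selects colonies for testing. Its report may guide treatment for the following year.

Disinfect the cleaned skin with 70% alcohol before flaming it. Once the site has dried and all alcohol is out of reach of the burner, flame for 2–4 seconds, open with a new sterile blade, and swab the synovium without brushing the wound edges. With heat alone, more than half of the cultures may be mixed, and the antibiotic may end up being chosen against a bystander from the skin.

Even with alcohol, allow for mixed growth in roughly a quarter to a third of samples. In each animal, therefore, take a control swab from an unremarkable opposite joint before sampling the two worst joints.

For susceptibility testing, favor recognized pathogens that grow moderately or heavily in pure culture from joints with lesions and are uncommon in controls. Staphylococcus hyicus both inhabits skin and causes arthritis, so its mere presence should not decide treatment. Use histology when in doubt, remembering that a control joint may itself be infected.

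The size of alcohol's benefit is not firmly established. Record the mixed fraction separately for affected and control joints, and consider aspirates from freshly euthanized piglets if it stays high.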